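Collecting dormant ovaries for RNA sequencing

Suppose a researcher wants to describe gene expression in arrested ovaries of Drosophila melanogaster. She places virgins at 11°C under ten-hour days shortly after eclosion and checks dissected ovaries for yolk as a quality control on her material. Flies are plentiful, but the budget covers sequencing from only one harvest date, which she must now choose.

The date should come from a pilot series in the same strain. A long exposure seems the safest route to fully arrested tissue, but ovaries can resume development in the cold. Roughly half of females may carry yolk after one or two weeks. Yolk becomes scarcest near three weeks, probably through resorption, and returns in about half by six to nine weeks. An early or late harvest would thus mix arrested and yolk-forming ovaries in one RNA sample.

For the pilot, dissect at least four independent groups of about ten females at transfer and after 1, 2, 3, 4, 6 and 9 weeks. At each date, divide the number with any chamber at stage 8 or beyond by the number examined, and note degeneration. Schedule the harvest where this fraction is lowest, and check yolk again on the day, since some strains retain considerable yolk even then.

Without a pilot, three weeks is the best starting guess. It rests on one laboratory's observations and may not suit older females or other temperatures.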